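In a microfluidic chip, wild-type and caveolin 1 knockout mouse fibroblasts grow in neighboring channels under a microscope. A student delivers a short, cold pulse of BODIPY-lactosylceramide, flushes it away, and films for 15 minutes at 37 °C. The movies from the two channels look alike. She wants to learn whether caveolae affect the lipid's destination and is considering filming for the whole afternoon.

Question 1: Will longer filming settle it?

It may not, because it adds no lipid. Caveolae are a slow, minor route whose loss shows after sustained excess.

Question 2: How should she program the pump?

She should supply 5 µM albumin-complexed probe for 3 hours at 37 °C, then probe-free medium for 1 hour, adding 20 nM LysoTracker Deep Red late.

Question 3: What should she expect?

Loaded knockouts should accumulate lysosomal probe, while 15-minute controls match. Other labs' findings are mixed, so she should check this in several clones.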